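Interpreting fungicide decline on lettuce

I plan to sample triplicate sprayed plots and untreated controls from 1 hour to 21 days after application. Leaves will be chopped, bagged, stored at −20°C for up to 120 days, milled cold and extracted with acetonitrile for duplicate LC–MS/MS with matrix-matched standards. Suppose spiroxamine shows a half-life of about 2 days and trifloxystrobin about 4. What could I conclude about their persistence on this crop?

Half-lives of 2 and 4 days correspond to loss rates of about 0.35 and 0.17 per day. The first question is whether those losses could have occurred after sampling. Chopping releases enzymes, and trifloxystrobin has a hydrolysable methyl ester, while early samples may also spend longest in the freezer. However, freezing and cold milling greatly slow such reactions, and a constant fractional loss leaves the fitted slope unchanged. Even a 30% extra loss in the earliest samples would shift the rate by only roughly 0.02 per day across 21 days. With storage times probably differing by just three weeks, the likely error is smaller still.

Growth matters more, because residues are expressed per kilogram of leaf. If the lettuce doubled in mass every 10 to 14 days, as a rough illustration, dilution would contribute 0.05 to 0.07 per day. The half-lives of the amount per plant would then be about 2.4 days for spiroxamine and 6 to 7 days for trifloxystrobin. Dilution affects both compounds equally on the same crop, so it cannot reverse their order, and it is properly part of the decline in concentration that a consumer encounters. Recording head weights would allow it to be separated.

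The supported conclusion is that both parent fungicides dissipate quickly on this lettuce under the trial conditions, with spiroxamine concentrations falling about twice as fast. If first-order decline holds, 90% disappears in about 7 and 13 days respectively, leaving roughly 0.1% and 3% of the initial concentrations at day 21. These are field dissipation half-lives, combining degradation, volatilisation, wash-off and growth. They do not describe metabolites, and a preharvest interval would also depend on the starting residues and the applicable limits.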